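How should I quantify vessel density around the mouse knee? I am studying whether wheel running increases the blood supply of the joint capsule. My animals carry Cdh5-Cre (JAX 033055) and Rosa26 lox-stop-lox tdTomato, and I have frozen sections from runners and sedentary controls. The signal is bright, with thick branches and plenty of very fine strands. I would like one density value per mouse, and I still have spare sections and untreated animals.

Most people would threshold the red channel and divide positive area by tissue area. With your strain, that risks counting nerves as vessels.

This constitutive driver recombines nearly all lumbar dorsal root and nodose ganglion neurons, while sparing sympathetic stellate neurons. Lumbar ganglia supply the knee, and tdTomato will probably fill their axons. The likely cause is brief Cdh5 promoter activity in the embryonic sensory lineage. Excision is permanent, so finding no Cdh5 in adult neurons offers no reassurance.

I would proceed as follows.

1. Treat sensory neurons as labeled until you have checked your cross.
2. Section the lumbar dorsal root ganglia of several untreated adults. Examine the sympathetic ganglia supplying the limb separately.
3. Stain for NeuN and CD31. Divide the number of reporter-positive neurons by the total number of neurons counted. Vessels provide an internal positive control, and reporter-negative littermates reveal autofluorescence.
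4. Stain your spare knee sections for CD31, and accept only marker-positive, tubular structures as vessels. Divide their area by capsule area, then average the sections for each mouse. This step matters most for your result.
5. If you need a reporter that spares these neurons, consider Tie2-Cre (JAX 008863), remembering that it also labels blood lineages. Cdh5-CreERT2 induced in adults should work too, but verify it.
6. If you later manipulate a gene, test the same allele with both Cdh5-Cre and Tie2-Cre, confirming endothelial activity in each. An effect seen only when neurons are recombined implicates them, although endothelium may still contribute.

The evidence is narrow, resting on one strain and one Rosa26 allele. A sensitive reporter such as yours probably behaves the same way, and your ganglion sections will tell you whether it does.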